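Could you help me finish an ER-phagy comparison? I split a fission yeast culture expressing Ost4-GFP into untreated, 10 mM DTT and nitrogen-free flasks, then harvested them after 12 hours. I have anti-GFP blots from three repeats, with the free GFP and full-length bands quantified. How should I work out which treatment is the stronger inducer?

You need a readout independent of proteolysis. DTT can inhibit the vacuolar digestion that releases GFP, so your blots may understate its effect enough to reverse the order.

Repeat those treatments in *fsc1Δ* cells, where autophagosomes accumulate because fusion with the vacuole is defective. By thin-section electron microscopy, count autophagosomes enclosing a membrane ring in more than 50 cells per condition. Rank by these double rings per cell, supported by imaging of vacuolar GFP in your original strain, and report cleavage separately. In budding yeast, use delivery imaging instead, since DTT-driven uptake there bypasses autophagosomes.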